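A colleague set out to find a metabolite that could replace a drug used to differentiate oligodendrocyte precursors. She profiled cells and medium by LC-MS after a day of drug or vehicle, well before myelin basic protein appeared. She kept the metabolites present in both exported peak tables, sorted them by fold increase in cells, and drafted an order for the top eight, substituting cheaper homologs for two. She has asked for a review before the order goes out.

Starting with the biggest cellular increases is the natural first move, but this order should wait. Nothing yet ties those increases to differentiation. Her filters would also remove a secreted signal twice over, once for dropping inside cells and again for being too dilute to make the medium table.

The main repair is a targeted repeat that includes baseline, vehicle, drug and a related drug confirmed to reach its target without differentiating the cells. After excluding medium constituents and vehicle effects, she should run ANOVA with Tukey's test on changes of either sign. Priority belongs to metabolites that separate her drug from both controls while the related drug tracks vehicle. Anything the two drugs change alike goes to the bottom.

She should then reopen the raw medium files and integrate each candidate's mass and retention window with thresholding off. An outside rise strengthens a candidate, whereas a missing peak settles nothing.

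The substitutions should go too, because chain length can determine activity. Experience with this ranking is slight, and many decreases may reflect reduced synthesis, so she needs dose curves for myelin basic protein and survival.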